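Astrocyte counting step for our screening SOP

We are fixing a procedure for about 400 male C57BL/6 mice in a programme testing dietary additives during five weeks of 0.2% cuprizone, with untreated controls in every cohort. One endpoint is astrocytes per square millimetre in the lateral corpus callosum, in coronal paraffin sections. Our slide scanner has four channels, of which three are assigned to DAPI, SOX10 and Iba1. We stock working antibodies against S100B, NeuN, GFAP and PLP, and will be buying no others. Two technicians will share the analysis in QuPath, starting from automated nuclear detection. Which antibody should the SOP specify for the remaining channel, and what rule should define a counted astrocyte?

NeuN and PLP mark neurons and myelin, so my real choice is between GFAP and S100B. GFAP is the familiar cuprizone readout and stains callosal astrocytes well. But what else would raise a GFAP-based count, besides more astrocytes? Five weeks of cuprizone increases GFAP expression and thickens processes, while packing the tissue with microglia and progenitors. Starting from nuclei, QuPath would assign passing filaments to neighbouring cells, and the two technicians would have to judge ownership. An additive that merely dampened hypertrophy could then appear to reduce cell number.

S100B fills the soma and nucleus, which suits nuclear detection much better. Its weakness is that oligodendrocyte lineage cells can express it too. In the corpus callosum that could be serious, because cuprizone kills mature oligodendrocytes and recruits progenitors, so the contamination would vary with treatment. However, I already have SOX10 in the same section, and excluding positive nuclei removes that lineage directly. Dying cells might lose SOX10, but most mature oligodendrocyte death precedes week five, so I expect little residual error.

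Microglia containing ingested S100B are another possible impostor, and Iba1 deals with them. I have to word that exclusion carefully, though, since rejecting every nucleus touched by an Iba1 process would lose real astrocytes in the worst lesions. At detection, QuPath outlines a nucleus and measures whatever antibody has bound there. An astrocyte without S100B leaves a blank nucleus and silently drops out. All my exclusions address false positives, so how many true astrocytes would I never see?

I have been assuming very few, and first principles give no warning otherwise. The lateral corpus callosum is an experimentally observed exception: up to about 40% of its GFAP-positive cells can lack S100B, although overlap at the midline is nearly complete. That figure is thinly supported and cannot serve as a correction factor. A loss that large would let a change in S100B expression masquerade as a change in number. GFAP's crowded filaments are a problem I can at least see and score around.

I will specify GFAP, counting SOX10-negative nuclei, outside Iba1-positive cell bodies, that have a GFAP-positive soma or processes emerging from it. Passing fibres will not qualify. To gauge the risk of missed cells, I will co-stain GFAP, S100B and SOX10 on spare untreated and cuprizone sections. Both technicians will also check the classifier against blinded manual counts, since reactive fibres may fool it.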